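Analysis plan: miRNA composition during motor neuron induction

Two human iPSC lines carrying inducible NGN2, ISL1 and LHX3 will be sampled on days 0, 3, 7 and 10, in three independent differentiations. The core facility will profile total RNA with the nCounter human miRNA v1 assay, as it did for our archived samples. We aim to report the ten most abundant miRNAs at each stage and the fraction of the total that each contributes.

**Targets.** Before profiling, we will list the miRNAs expected at each stage and set aside an aliquot of every RNA. We will measure miR-124 by qRT-PCR regardless of its count, since v1 can leave it undetected even when it dominates induced neurons. Validating only high or changing counts would never expose that omission. Other expected miRNAs will be added if they lack a probe or lie near background in the unfiltered data.

**Anchors.** Each sample will have at least two anchors that are quantifiable on both platforms. Candidates are miR-96 and miR-302a, with substitutes wherever either approaches background. Stable expression is not required. We will also assay miR-9 and miR-103 for comparison.

**Agreement.** Counts will be normalized to the positive controls. Fold changes of detected miRNAs must agree with ΔΔCq results from the reserved RNA, referenced to 5S rRNA, before we proceed.

**Estimation.** For each line, differentiation and day, a missed target will be assigned the mean across anchors of:

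anchor counts × 2^(Cq of anchor − Cq of target).

Targets that the panel tracks correctly, or that qPCR shows to be scarce, will keep their readings.

**Composition.** Estimates will replace failed readings, after which every total, fraction and top ten will be recalculated. Rescaling the original table would not recover the absent signal. All figures will identify qPCR-derived entries.

**Uncertainty.** We will give the range across anchors and repeat the ranking with each one separately. Fractions will be described as approximate unless target and anchors are calibrated with synthetic standards, because agreement in fold changes does not guarantee comparable reverse transcription, near-doubling per cycle or representative anchor probes. The miR-124 gap is thinly documented and unexplained, so one lane will receive synthetic miR-124 as a direct test of the probe.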